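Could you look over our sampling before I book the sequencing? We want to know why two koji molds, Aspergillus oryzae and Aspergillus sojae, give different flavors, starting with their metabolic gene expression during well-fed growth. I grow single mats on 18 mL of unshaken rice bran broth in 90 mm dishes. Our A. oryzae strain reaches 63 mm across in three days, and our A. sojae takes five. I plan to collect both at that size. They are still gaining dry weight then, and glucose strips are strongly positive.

I would choose the harvest by the free amino acids left in each dish. A 63 mm mat covers 49% of your surface, and in shallow, still broth half the amino acids can be gone at just 20%. Your target may well be too late. Neither check would warn you, because mycelium can gain weight after amino acids run out, and glucose says nothing about nitrogen. The two molds may also respond differently to shortage, so even equal depletion could create or conceal an expression difference.

1. Make one batch of broth, keep the depth constant, and freeze some uninoculated broth as your reference.
2. Grow pilot dishes of each mold, and collect broth at several sizes between about 10% and 80% coverage. Coverage equals (mat diameter / dish diameter)².
3. Filter out the hyphae, precipitate the protein, and measure free amino acids and ammonium on an amino acid analyzer. Ninhydrin with glycine standards costs less, but its reading includes ammonium.
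4. Divide each spent concentration by the reference concentration. For each mold, select a size that leaves about half or more. Try 20% coverage first, which is about 40 mm across, and pool small mats if you need more RNA.
5. In the main experiment, freeze broth from every dish as you freeze its mat, and assay it. A vigorous inoculum can put a dish ahead of schedule.
6. Set an acceptance window beforehand, and drop depleted cultures before pooling or sequencing. A window of 40–70% remaining is sensible, though untested.
7. Confirm that the two molds left similar concentrations, and report those values.

The 20% guide comes from oomycetes in rye broth, so your pilot takes precedence. If another nutrient runs out first in rice bran, track that one. Half-depleted cultures are not proven to be unaffected, and you can check a few key transcripts against an earlier harvest. Record sporulation too, since it also changes with age.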